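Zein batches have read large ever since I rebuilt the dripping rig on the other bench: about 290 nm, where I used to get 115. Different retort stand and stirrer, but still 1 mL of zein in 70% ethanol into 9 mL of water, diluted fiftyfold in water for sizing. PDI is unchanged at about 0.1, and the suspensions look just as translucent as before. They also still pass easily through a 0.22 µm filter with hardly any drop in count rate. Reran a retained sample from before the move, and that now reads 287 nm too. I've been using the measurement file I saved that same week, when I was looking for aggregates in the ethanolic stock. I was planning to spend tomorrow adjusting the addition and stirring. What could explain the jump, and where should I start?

Start with the dispersant settings in your measurement file. The retained sample and easy filtration both point to a sizing error, with filtration favouring the original size. Calculated size scales inversely with the entered viscosity, so your jump fits an erroneously low value in the new file. Correct settings for 70% ethanol would not explain it: that is roughly 2.5 times as viscous as water and would make aqueous samples read smaller.

1. Compare old and new records. Water at 25 °C needs 0.89 mPa·s and refractive index 1.33. About 0.35 mPa·s would produce your jump.
2. Rerun the retained sample using a fresh water method.
3. If it still reads large, run a latex standard.

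Leave the rig alone meanwhile.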